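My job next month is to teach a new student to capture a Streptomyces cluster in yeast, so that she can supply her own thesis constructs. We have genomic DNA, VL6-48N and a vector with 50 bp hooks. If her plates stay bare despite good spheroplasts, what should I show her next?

Colonies on 5-FOA arise when the cluster displaces URA3, while simple vector reclosure restores its expression and kills the cell. For some Streptomyces clusters, short hooks give no clones, but 1 kb arms with counter-selection give mostly correct ones. I will explain that only about 130 bp fits between promoter and gene, so long arms belong on either side of the whole ADH1 promoter–URA3 cassette. We will build that, cut between promoter and gene, and select on 5-FOA. She will then keep colonies that pass PCR for both ends and the middle.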